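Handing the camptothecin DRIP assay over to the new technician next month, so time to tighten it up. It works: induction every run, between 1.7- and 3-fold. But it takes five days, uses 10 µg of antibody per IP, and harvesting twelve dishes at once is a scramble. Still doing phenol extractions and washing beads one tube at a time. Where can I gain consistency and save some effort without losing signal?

Fix the harvest first, because it is the likeliest source of your spread. Camptothecin-induced hybrids change within minutes, so twelve dishes harvested in a scramble get effectively different treatments. I'd make the changes in this order:

1. Stagger the dosing. Treat and harvest one dish every two or three minutes from a printed schedule, alternating vehicle and drug. Fix the interval from drug removal to lysis, starting with about 15 minutes, spent either detaching, washing and pelleting or in warm drug-free medium after a PBS rinse. Check that against your current timing, and tell the technician why faster can cost signal: SDS lysis before Top1 reseals leaves nicks that probably let induced hybrids unwind during extraction. Single-use drug aliquots and a set seeding density will also help.

2. Wash the beads in parallel. Magnetic protein G beads, a strip or deep-well magnet and a multichannel pipette give every sample the same wash time. Keep your existing buffers.

3. Titrate the antibody. Compare 2.5, 5 and 10 µg at your usual DNA input, using pooled vehicle and pooled treated material. Take the lowest amount that preserves both percent input and induction, as limiting antibody can flatten the response.

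4. Simplify the extractions. Keep phenol for the genomic DNA, but use phase-lock tubes. After the IP, switch to columns or SPRI beads, checking that they recover your larger fragments and treating the inputs the same way.

5. Aim for four days. Treat and lyse on day one, extract and digest on day two, start the IP on day three, and wash, elute and run qPCR on day four. If a four-hour antibody incubation matches the overnight one, three long days may be possible.

Test the downstream changes on split samples, then run the complete new protocol beside the old one twice. If signal drops, restore the antibody amount and incubation time first. If only the treated signal drops, check the drug-free interval too.

Before the handover, freeze single-use aliquots of a large vehicle and treated preparation at −80°C. Including that pair in each run, along with an RNase H control and a negative locus, tells the technician whether a bad result came from the cells and harvest or the IP. Do one run together, then have them do one alone against written acceptance ranges.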